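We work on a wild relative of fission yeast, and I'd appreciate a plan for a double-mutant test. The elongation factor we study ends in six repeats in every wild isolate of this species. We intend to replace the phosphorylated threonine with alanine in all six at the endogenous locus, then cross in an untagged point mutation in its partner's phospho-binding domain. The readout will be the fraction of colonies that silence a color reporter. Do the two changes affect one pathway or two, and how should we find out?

Your strains suit an ordinary double-mutant analysis. Repeat number causes trouble when an array has been cut below its natural length: in S. pombe, shortening Spt5 acts as an extra mutation and creates synergy with a partner allele that is absent at full length. Six is your species' natural number, however, so your double mutant contains just the two changes you intend.

Grow wild type, both singles and the double in parallel. Plate around 1,000 cells of each in three or four replicates, and give the silenced fractions with confidence intervals. If background is negligible and the singles give a and b, independent action predicts a + b − ab. A double near the larger single indicates epistasis and supports a common pathway, although at low frequencies your intervals may cover both predictions.

A double well above the independent prediction makes separate contributions more plausible, bearing in mind that partial-function alleles within a pathway can synergize too. Weigh either outcome with binding data and a second phenotype. Go ahead with the six-repeat allele as designed.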